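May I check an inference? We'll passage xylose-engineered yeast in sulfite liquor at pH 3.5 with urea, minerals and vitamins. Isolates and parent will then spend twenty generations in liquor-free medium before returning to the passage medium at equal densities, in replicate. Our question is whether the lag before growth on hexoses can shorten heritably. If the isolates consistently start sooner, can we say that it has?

The usual objection is temporary acclimation, but twenty generations away from liquor deals with that. There is also the modest diet, which can end growth while fuel remains and so make cells seem less capable than they are. In this liquor, mineral-fed yeast can stop before xylose, its last substrate, and probably escapes selection for using it. That is why projects seeking complete sugar use enrich most lines with yeast extract.

For this to mislead you, your claim would have to depend on the late part of the culture. Your measurement is over once hexose growth begins. The lines may well leave xylose, but that cannot change which strain started first under identical conditions.

So yes, a reproducibly earlier start would show a heritably shorter lag in that medium. Keep the urea-mineral recipe, run the comparison as planned, and report each isolate's lag against the parent's.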